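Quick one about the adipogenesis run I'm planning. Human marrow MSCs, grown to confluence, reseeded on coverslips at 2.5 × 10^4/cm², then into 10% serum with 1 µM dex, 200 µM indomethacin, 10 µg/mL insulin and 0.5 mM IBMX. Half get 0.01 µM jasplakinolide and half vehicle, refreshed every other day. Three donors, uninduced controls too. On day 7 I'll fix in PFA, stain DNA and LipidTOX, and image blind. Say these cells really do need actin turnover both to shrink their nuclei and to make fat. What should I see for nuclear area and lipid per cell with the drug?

The obvious expectation is larger nuclei and less lipid with jasplakinolide than with vehicle. Induction normally dismantles stress fibres and reduces nuclear area as droplets accumulate. Jasplakinolide stabilises actin filaments, so if both changes need turnover, both should be blunted.

What could undo that is the dose. High concentrations clump actin, round cells up and kill them, which would shrink nuclear area and reverse your prediction. That is mainly a problem from roughly 50–100 nM upwards, though, and you are at 10 nM. Could that be too little instead? It is close to the drug's binding affinity for F-actin, the compound enters cells readily, and you are replenishing it throughout the week. That should give a partial slowing of turnover with cells still attached and spread. Day 7 is early for mature adipocytes, but your cocktail should have produced droplets that LipidTOX can detect by then.

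So the straightforward expectation holds. Induced vehicle cells should have the smallest nuclei and the most lipid, while uninduced cells should have large nuclei and almost none. Induced cells given jasplakinolide should most likely fall between them on both measures, with fewer lipid-positive cells and less lipid per cell. Donors will differ in how much fat they make, so compare drug with vehicle within each donor and look for the same direction in all three.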